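Testing on a fixed schedule can make something that is merely late look incapable. I've been reading about mutant mice with deficient uterine glands and a weak progesterone response. The implantation signal LIF fails on the normal day because their uterus isn't receptive yet, but works a day later. The general point is to let the tissue's own state set the date.

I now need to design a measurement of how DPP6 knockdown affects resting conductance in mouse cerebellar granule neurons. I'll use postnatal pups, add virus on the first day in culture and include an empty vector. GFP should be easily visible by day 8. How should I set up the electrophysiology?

My tissue is changing too, and glowing doesn't establish readiness. The neurons stand in for the uterus, and an early recording would undersell the hairpin as an early injection undersells LIF. Here, though, it's the measurement I must postpone, while the treatment stays put.

The cells are electrically unsettled at days 8–10. Knockdown affects conductance much more after they stabilise at about two weeks, probably through maturation, although longer exposure may help. Controls of the same age can't recover an undeveloped effect. I'll interleave recordings over days 14–18 from plating, using strong repetitive firing and stable resting potential and input resistance in controls as my signs of readiness.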